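An antibacterial screen is supposed to tell you which compounds are worth keeping. But some flavonols, a family of plant chemicals, suppress staphylococci only within a narrow window. Go higher and the bacteria grow again, possibly because the compound aggregates. So with poorly soluble substances, your most generous test can be your least revealing.

Now take a problem from structural biology.

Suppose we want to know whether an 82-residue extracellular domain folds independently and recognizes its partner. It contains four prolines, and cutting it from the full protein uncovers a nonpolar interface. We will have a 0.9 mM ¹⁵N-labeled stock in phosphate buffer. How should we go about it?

Notice that we again have a great deal of something inclined to stick to itself, and clumped material can escape measurement. Our flavonol is the domain, and our inhibition is a well-spread HSQC. Aggregates tumble so slowly that their ordered residues disappear. You see the mobile leftovers and throw away good protein.

So record the HSQC, expecting 77 backbone peaks. If they mostly huddle between 7.8 and 8.5 ppm, you may still have a folded domain. Before you refold anything, go down to about 20 μM, scan much longer, and titrate CHAPS toward 10 mM. Look for dispersed peaks emerging. That detergent brings a complication the flavonol screen lacks, since it may block binding. Leave it out of a second experiment, add a slight excess of unlabeled domain to ¹⁵N-labeled partner, and watch whether the partner's peaks weaken or move.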